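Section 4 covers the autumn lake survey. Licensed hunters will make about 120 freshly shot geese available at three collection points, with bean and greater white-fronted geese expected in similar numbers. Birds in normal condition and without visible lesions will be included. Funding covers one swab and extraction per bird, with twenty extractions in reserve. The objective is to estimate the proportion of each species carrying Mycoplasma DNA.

The conventional choice would be an oropharyngeal swab, as used in chicken monitoring. Here it would probably return a prevalence of a few percent even if most birds were carriers. Goose mycoplasmas are associated with the cloaca and reproductive tract, and such carriage is not confined to domestic or sick birds. We will therefore sample the cloaca.

Staff will rotate a sterile synthetic swab against the wall, 1–2 cm inside the vent. Swabs will be chilled in PCR-compatible preservative and stored at −20 °C or colder by evening. Screening will use a genus-specific 16S rRNA PCR with an internal amplification control. Prevalence will be calculated as positives divided by birds tested, separately by host species and swab site, and will not be interpreted as disease.

Because the site preference rests on few birds, largely from one region, the reserve extractions will go to additional throat swabs from twenty carcasses. We will compare the number positive only in the cloaca with the number positive only in the throat.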